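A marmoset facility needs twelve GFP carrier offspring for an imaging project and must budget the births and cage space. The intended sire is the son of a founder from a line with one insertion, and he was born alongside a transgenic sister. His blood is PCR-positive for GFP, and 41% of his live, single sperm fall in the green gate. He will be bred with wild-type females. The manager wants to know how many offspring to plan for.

If each offspring inherits the transgene with probability p, obtaining twelve carriers takes 12/p offspring on average. Everything depends on p, and neither measurement shows that it is above zero.

Consider how each signal arises. Marmoset fetuses exchange blood stem cells, so this male's blood can contain his sister's DNA. It can test positive whichever genotype he inherited.

The cytometer detects protein. Sperm tend to brighten as one population, so 41% describes how much of a peak lies beyond a gate. A non-carrier with a transgenic twin can have a sizeable green fraction with no detectable transgene in his sperm DNA. Evidence for this is sparse and supplies no cutoff, so p must come from his own DNA:

1. Grow skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells.
2. Treat cells from a female with a male littermate identically. Absence of the Y-linked gene SRY from her culture shows that depletion worked.
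3. Run transgene PCR on his fibroblasts and sperm, including a host-gene control and known positive and negative samples.
4. Repeat weak or conflicting tests with purified sperm, since semen can contain immune cells.

If both samples are negative, expect p = 0. No amount of cage space will help, and the project needs another sire.

If both are positive, each inherited hemizygous insertion is absent from half his sperm. All n unlinked insertions are absent with probability 0.5^n, giving p = 1 − 0.5^n. Here p is 0.5, so budget for 24 offspring plus a margin for chance. Substituting a mosaic founder would require test breeding to estimate p.

Check the forecast by genotyping infants from fibroblasts depleted in the same way. Assess expression separately in the tissue to be imaged, because an inherited transgene can be silent.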